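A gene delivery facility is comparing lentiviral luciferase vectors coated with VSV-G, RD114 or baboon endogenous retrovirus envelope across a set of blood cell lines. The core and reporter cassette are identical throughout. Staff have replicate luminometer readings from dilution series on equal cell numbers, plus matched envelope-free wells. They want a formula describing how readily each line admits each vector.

Light appears only after a particle enters and its core delivers an expressed reporter. In the linear range, background-subtracted light per volume of stock is approximately

S(e,c) = A(e) × E(e,c) × C(c),

where A is stock potency, E is entry by envelope e into line c, and C is support for the core and reporter.

Dividing by VSV-G cancels C but introduces E(VSV-G,c) into the denominator. If that entry term falls tenfold, the score rises tenfold. Likewise, a dark VSV-G well cannot distinguish low E from low C.

Because C is shared, reproducible light from any envelope establishes that C is above zero. Therefore, test every pairing and keep every line with any positive. Its failures with validated stocks suggest entry blocks. Wholly dark lines stay unresolved pending an independent entry assay.

Finally, cancel A by calculating log10[S(e,c)/S(e,reference)] against a fixed susceptible line, giving upper bounds for negatives. C remains in this score, so display all envelopes together. This extends limited VSV evidence by reasoning, and a fusion assay can check it.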